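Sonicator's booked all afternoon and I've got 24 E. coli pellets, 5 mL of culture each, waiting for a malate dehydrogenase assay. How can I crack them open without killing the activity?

Use lysozyme plus freeze-thaw. It is gentle on malate dehydrogenase, and you can do all 24 in parallel in about 90 minutes.

1. Make 15 mL of cold 50 mM Tris-HCl, pH 8.0, with 100 mM NaCl, 1 mM EDTA, 0.1% Triton X-100 and 1 mg/mL fresh lysozyme. The EDTA loosens the outer membrane so lysozyme can reach the wall.
2. Resuspend each pellet completely in 500 µL, transfer to microfuge tubes and leave on ice for 30 minutes.
3. Freeze in liquid nitrogen or dry ice and ethanol, then thaw in room temperature water. Do this three times, moving the tubes to ice as soon as they melt. They should turn viscous as DNA is released.
4. Add magnesium chloride to 5 mM and DNase I to 10 µg/mL, and leave on ice for about 15 minutes, until they pipette easily.
5. Spin at 16,000 × g for 15 minutes at 4°C. Keep the supernatants on ice and assay them today.

If the suspensions never turn viscous, give them ten minutes at 30°C and another freeze. If someone has BugBuster or B-PER, that is quicker: use about 300 µL per pellet with nuclease for 15 to 20 minutes at room temperature, then spin. Without lysozyme, vortex with 0.1 mm glass beads for six 30 second bursts, cooling on ice between them. Use the same method for every sample.

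For the assay, start with 0.2 mM NADH and 0.2 mM oxaloacetate at pH 7.5 and follow A340. Make the oxaloacetate fresh and keep it on ice, because it decomposes. Try 1:10, 1:100 and 1:500 dilutions of one extract first, as neat lysate can exhaust the NADH before you start reading, and subtract a blank without oxaloacetate to correct for NADH oxidase.

Save some complete lysis buffer for your protein blank, since the lysozyme contributes appreciably. BCA tolerates the Triton better than Bradford does.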